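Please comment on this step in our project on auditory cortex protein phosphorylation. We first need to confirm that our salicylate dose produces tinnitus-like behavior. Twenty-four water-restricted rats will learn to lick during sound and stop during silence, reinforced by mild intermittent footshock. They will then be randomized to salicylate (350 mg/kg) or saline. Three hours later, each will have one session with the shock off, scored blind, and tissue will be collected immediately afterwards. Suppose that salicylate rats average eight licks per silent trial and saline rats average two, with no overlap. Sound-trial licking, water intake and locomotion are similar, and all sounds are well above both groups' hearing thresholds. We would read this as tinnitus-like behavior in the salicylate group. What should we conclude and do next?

The task rests on a simple logic: an animal trained to stop licking in silence should keep licking if it hears a phantom sound. That requires training with normal hearing, audible cues at test, intact motivation and no opportunity to relearn the rule with tinnitus present. Training precedes dosing here and the shock is off, so the phantom sound cannot become a new signal for punishment.

Salicylate raises hearing thresholds, which could blur sound and silence. However, the sounds are well above threshold in both groups, and missed sounds would reduce sound-trial licking, which is unchanged. Greater thirst or general activation could increase licking, but similar intake, locomotion and sound-trial licking argue against both. Analgesia could weaken a footshock, yet no shock is delivered while the drug is present.

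Extinction is possible in an unpunished session, but both groups get the same single session, and controls remain suppressed. A drug-induced weakening of fear or recall is not strictly excluded. Still, nothing in the observations points to it, and it is established knowledge that this dose produces tinnitus-like behavior in rats at about this interval, including in tasks that do not rely on suppressing a response. For confirmation of a familiar dose, that residual possibility does not justify another group.

Chance and scoring bias are also poor explanations for a fourfold difference with no overlap among twenty-four randomized, blindly scored animals. Immediate tissue collection suits labile phosphorylation and captures the state in which the behavior was measured. Further behavioral testing would only separate the tissue from that state.

The proposed reading is therefore sound, with high confidence, and the phrase tinnitus-like claims no more than the design supports. The appropriate conclusion is that 350 mg/kg salicylate produced tinnitus-like behavior at three hours. The next step is to proceed with the auditory cortex phosphorylation analysis as planned.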